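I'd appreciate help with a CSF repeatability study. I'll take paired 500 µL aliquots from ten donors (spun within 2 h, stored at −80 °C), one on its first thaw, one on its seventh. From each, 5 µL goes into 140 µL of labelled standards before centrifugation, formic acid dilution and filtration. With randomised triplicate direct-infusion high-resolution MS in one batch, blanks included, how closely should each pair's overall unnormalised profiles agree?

A metabolite in these samples is separated from cells within two hours and then sits almost inert at −80 °C. In the repeatedly thawed aliquot, it undergoes six extra rounds of concentration between ice crystals, warming and contact with air. Carbon dioxide escapes and the pH drifts upward. With brief, cold thaws, this adds up to perhaps a few hours in liquid containing very little protein or enzyme activity.

Could that shift the whole profile? Ascorbate, thiols and catecholamines may oxidise, but glucose, lactate, creatinine, urea and most amino acids should emerge essentially unchanged. A global shift would require many abundant compounds to react, which is unlikely under these conditions.

The molecule could also find itself in a concentrated layer after thawing, which matters when only 5 µL is taken and signals are unnormalised. Ordinary mixing removes that gradient, and evaporation from a capped 500 µL aliquot is negligible. It then undergoes the same dilution and filtration as its counterpart and enters the electrospray with the same salts. Ion suppression should therefore be similar within each pair, while randomisation spreads instrument drift across both conditions.

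Each pair should agree closely, about as well as technical replicates do. Rough expectations are correlations of 0.98 or higher and differences of about 10–20% or less for well-measured features, with more scatter near the blank level. Samples should group by donor, with little separation by thaw count, although a few labile compounds may decline consistently.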